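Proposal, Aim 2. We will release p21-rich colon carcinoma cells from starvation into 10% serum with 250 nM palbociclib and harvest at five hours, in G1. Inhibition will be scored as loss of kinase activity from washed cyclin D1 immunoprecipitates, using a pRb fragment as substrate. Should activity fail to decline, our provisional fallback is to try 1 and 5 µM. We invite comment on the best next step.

Review. This aim judges an event inside cells from material that has been selected by an antibody and then washed. Such an assay shows what the captured enzyme can do once a reversible inhibitor is gone. If treatment also alters the enzyme's partners, even the population being captured differs between samples.

Here the washes should remove palbociclib, and the antibody accepts both p21-bound and p21-free CDK4. Although the former predominates in untreated cells, the drug probably leaves the active kinase in the latter. The assay will understate inhibition, and the fallback could abandon an effective dose for one with more off-target effects.

The applicants should expect their disappointing result. Under these conditions cellular pRb phosphorylation falls, yet cyclin D1 precipitates retain activity and CDK4 T172 phosphorylation. The decrease appears in p21 precipitates. Since this rests on qualitative blots from one line, I would replace the escalation with direct measurements.

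First, blot whole lysates for phospho-T826 and total pRb, and titrate the dose on that ratio. Then split each lysate among cyclin D1, cyclin D3 and p21 precipitations, treating none as a proxy for another, and report activity, T172 phosphorylation and CDK4 recovery for each. If phospho-pRb is suppressed, persistent cyclin-associated activity is no reason to go above 250 nM.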